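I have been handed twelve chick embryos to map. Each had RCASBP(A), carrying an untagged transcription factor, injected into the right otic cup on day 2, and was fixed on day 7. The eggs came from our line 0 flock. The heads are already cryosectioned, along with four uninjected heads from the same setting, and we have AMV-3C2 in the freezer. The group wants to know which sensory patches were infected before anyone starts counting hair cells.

AMV-3C2 detects the Gag protein p19, so I first need to ask whether anything besides our vector could make Gag here. In ordinary chickens it could. Nearly all carry endogenous subgroup E proviruses, even in specific pathogen free flocks, and some of those loci produce Gag in patches that look like infected clones. Expression differs between flockmates, so four clean controls would not clear the injected embryos. With such eggs I would map the subgroup A envelope by antiserum or in situ hybridization.

These embryos are line 0, however, which was bred to lack those loci. The source of confusion is absent, and the usual Gag stain will answer the question. Here is what I will do.

1. I will take a regularly spaced series through both ears of each embryo, saving adjacent sections for hair cell markers and transgene detection.
2. I will try a few dilutions of AMV-3C2 on known infected tissue and an uninjected head, and choose the one that gives clear signal with the least background.
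3. I will block and permeabilize the sections, incubate them with the antibody overnight at 4°C, wash, and apply a fluorescent anti-mouse secondary with a nuclear counterstain.
4. I will include uninjected and secondary-only slides in the run to show ordinary background, such as autofluorescent blood cells.
5. I will image everything at the same settings and score each sensory patch as infected, partly infected or uninfected. The left ears get scored too, since this vector can spread.
6. I will check the adjacent sections for the transcription factor's RNA, because a viral protein does not prove that the insert is expressed.

There is no reason to order envelope antiserum for this job. I will record the chicken line in the methods and start the titration today.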